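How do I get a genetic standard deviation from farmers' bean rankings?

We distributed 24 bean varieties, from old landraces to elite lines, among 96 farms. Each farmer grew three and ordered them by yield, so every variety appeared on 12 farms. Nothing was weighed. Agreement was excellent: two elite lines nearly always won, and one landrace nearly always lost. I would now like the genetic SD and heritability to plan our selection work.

Best answer: Expect your genetic SD to come out too low. Ranks reveal distance only through upsets, so your habitual winners and loser get enormous variances. Weighting then all but removes them, cutting off both tails.

First fit a Thurstonian model with normal errors, residual variance one and one mean fixed at zero. Invert the observed information matrix, and find quasi-variances q for the means m by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² over pairs. Plot q against m, watching for exploding tails.

Then fit m = intercept + variety + error by REML, with variety random and weights 1/q. Heritability is 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise differences.

Replication matters most. About 30 farms per variety generally suffice when genetic SD is under twice the residual SD, but beyond that you may need over 100. With 12, add farms or report only the order. Deleting the extremes also narrows the spread. These thresholds come from limited simulations, so simulate your design, including SDs above your estimate.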